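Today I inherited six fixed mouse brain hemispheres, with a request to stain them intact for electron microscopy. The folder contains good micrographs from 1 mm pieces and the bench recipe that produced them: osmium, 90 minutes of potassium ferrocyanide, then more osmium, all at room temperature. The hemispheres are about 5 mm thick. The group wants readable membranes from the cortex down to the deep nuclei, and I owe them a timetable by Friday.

The tempting shortcut is multiplying everything by 25, following osmium's square law. That means nearly 38 hours in room-temperature ferrocyanide, which can leach osmium from the surface inward and eventually disintegrate tissue. Keeping 90 minutes risks gradients, and labs disagree on a safe maximum. An established hemisphere protocol uses long rinses and 48–72 hours of ferrocyanide at 4 °C, so I will follow that completely, including any later osmium. I will process one hemisphere first and compare outer cortex with the centre by electron microscopy before committing the others.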